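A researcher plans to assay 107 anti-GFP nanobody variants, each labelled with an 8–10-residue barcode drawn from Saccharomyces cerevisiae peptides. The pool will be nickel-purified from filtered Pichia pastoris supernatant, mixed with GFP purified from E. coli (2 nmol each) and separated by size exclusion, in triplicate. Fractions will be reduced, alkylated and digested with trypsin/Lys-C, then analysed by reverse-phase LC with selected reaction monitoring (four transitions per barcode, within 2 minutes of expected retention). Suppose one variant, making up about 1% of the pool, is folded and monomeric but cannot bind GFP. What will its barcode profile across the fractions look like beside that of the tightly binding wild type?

At 1% of the pool, the variant contributes about 20 pmol. Its barcode stays attached during size exclusion, so it travels with a folded monomer of roughly 15 kDa, while wild type travels in a GFP complex of roughly 42 kDa. A suitable column separates these. Digestion then releases the barcodes, and even after division among fractions and handling losses, the amount should be ample for selected reaction monitoring. Differences in cleavage and ionisation affect each barcode's peak height much more than its position across fractions.

Other peptides could be mistaken for the barcode, since Pichia shares some sequences with Saccharomyces, and GFP and traces of E. coli protein are also digested. To create a false bound peak, however, an interfering peptide would have to occur in the complex fractions at comparable signal and match the precursor mass, retention window and four transitions in the right proportions. An identical host peptide could pass those filters, but Pichia secretes relatively little of its own protein and nickel purification depletes it further. GFP is abundant, but its few peptides are predictable and very unlikely to match. Interference is therefore unlikely to change this profile.

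The non-binder's barcode should form a single late peak at the free nanobody position, with little beyond background or peak overlap in the complex fractions. Wild type should peak earlier, together with GFP, perhaps with a small late peak if active GFP is slightly limiting. Normalising each barcode to its own total across fractions will show the contrast clearly.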